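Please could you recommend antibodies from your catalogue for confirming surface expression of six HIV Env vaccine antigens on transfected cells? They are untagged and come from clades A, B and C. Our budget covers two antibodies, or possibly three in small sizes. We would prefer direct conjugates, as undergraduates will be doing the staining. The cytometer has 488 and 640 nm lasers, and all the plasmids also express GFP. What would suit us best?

I'd choose 10-1074 and VRC01, both conjugated to Alexa Fluor 647 and used in separate wells. I don't have a catalogue or stock list to check, so these are clone names to search for with suppliers.

- 10-1074 recognises the V3 glycan patch and is largely insensitive to cleavage, making it a good expression marker. It needs the N332 glycan, which some strains lack, particularly in clade A, so check your sequences first. PGT121 is a good substitute.
- VRC01 recognises the CD4 binding site and covers most strains in clades A, B and C, so it can catch constructs that 10-1074 misses. However, glycan shielding of that site can leave some well-expressed Envs barely stained, even strains it neutralises. If VRC01 is dim, go by 10-1074, and if both are dim, try another epitope before concluding that expression failed.
- PGT151 is a useful third if you also want evidence of cleaved, native-like trimers. For uncleaved designs, such as single-chain trimers, PGT145 is the better option. A negative with either does not mean that Env is absent.

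I'd skip 2G12 for this panel because it misses most clade C strains.

Alexa Fluor 647 uses your 640 nm laser and needs essentially no compensation against GFP. APC is equally suitable, but avoid FITC and Alexa Fluor 488, which overlap with GFP. If conjugates aren't available, one person can label carrier-free antibody with a kit for the whole class. Unlabelled antibodies with one anti-human IgG 647 secondary are often cheaper, at the cost of another incubation and wash.

As a starting protocol, detach the cells without trypsin about 48 hours after transfection. Stain around 200,000 cells in 50 µL of PBS with 1% BSA, using 2 to 5 µg/mL antibody for 30 minutes on ice in the dark. Wash twice and gate on GFP-positive single cells. Include GFP-only transfectants as the negative control and a known Env as the positive.

At that scale, 25 µg gives at least 100 wells, so small sizes should be plenty. Clear staining with either antibody confirms surface expression, but brightness also depends on affinity and epitope access, so don't use it to rank expression across clades.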